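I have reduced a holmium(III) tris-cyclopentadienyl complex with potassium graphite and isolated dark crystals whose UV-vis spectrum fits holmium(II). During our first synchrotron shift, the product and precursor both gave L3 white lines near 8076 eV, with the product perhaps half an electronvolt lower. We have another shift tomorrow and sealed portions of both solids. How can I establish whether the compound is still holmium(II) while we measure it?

Spend tomorrow on the rising edge, viewed as a second derivative. Your Ho(II) should be 4f¹⁰5d¹, and a 5d electron disturbs the 2p core so little that half an electronvolt is the expected shift. The familiar 7–8 eV drop requires an added 4f electron. Intact material therefore looks oxidized, and L3/L2 branching ratios will not resolve the matter.

First, load fresh product, precursor and a 1:1 mixture of the two. Collect repeated scans with identical settings and a simultaneous calibration foil. Work in vacuum, at or below 100 K, with an unfocused beam. A complex that lasts hours this way may last seconds when warm in a focused beam.

Next, normalize the spectra and compute d²μ/dE² with the same grid and smoothing. Smooth only enough for the precursor's faint shoulder to reproduce from scan to scan. It will appear as an extra minimum near 8073 eV, about 2–3 eV below the peak and separate from the peak's own minimum. Take the exact energy from your precursor.

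Now make the deciding comparison. The precursor should show that minimum, the mixture should show it weakened, and the product should lack it. If so, at comparable noise, the product is predominantly divalent. The mixture matters because it demonstrates that you could have seen a substantial trivalent fraction. A residual dip in the product indicates Ho(III), so also compare the first and last scans for ingrowth.

Finally, confirm the small shift using the point where dμ/dE = 0, then let air into the sample and measure again. The peak should move to the trivalent position. Look for the shoulder as well, bearing in mind that decomposed material need not resemble the precursor.

UV-vis on recovered material that never met air adds semiquantitative support. Do not quote purity without a mixture series, since this check has no established detection limit.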